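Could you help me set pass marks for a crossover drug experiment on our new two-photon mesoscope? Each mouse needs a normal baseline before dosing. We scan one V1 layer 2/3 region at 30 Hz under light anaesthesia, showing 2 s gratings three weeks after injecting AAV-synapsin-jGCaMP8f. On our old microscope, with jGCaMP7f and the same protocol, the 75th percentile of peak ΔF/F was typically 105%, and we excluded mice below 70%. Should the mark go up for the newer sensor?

It should go down. Expect a healthy score near 105% × 0.4, or about 40%, so your old mark would reject normal mice. Although jGCaMP8f beats jGCaMP7f for single spikes, its grating peaks at 30 Hz are much smaller. Brief peaks fall between frames, and faster decay probably limits build-up during spike trains.

1. Match the analysis behind that factor. Use five trials, subtract 0.7 times the neuropil, and calculate (F − F0)/F0 using the 0.7 s before onset as baseline. Take each cell's peak at its preferred grating, keeping cell inclusion consistent.
2. Identify responsive cells by one-way ANOVA at P < 0.01 for an evoked increase, and drop any inherited ΔF/F floor.
3. Set the pass mark from per-animal scores of untreated jGCaMP8f mice on the mesoscope. The factor rests on limited evidence and gives only a centre.
4. Record a narrow field at about 120 Hz, then keep every fourth frame to see how much peak height you lose. Treat blank periods identically, since noise inflates maxima.

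If adding regions lowers your frame rate, remeasure the benchmark.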